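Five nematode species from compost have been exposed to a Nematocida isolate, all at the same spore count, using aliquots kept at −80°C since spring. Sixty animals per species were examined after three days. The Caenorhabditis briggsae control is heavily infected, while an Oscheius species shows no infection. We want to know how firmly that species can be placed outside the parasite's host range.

Retest the Oscheius with never-frozen spores, plated on the day of purification, before calling it uninfected. The reason follows from how a zero arises.

Let p be the chance that an animal becomes infected. For n independent animals, the chance of no infections is (1 − p)^n. Setting this to 0.05 gives a 95% upper bound of about 3/n, or 5% for sixty animals.

However, p belongs to a host and an inoculum together. We have bounded p(Oscheius, stored), whereas host range concerns p(Oscheius, fresh). Storage at −80°C can drive the first to zero while the second is positive, and scoring more animals only tightens the wrong bound. The control measures a third quantity, p(C. briggsae, stored), which can remain high throughout.

Hence we must measure the fresh value directly. Have larvae waiting, purify, filter, count, and dose all species equally that day, alongside permissive and spore-free controls.

Support for the storage effect is sparse, so no correction factor exists. To check it, assay one preparation before and after storage, at matched doses, on its least susceptible known host.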